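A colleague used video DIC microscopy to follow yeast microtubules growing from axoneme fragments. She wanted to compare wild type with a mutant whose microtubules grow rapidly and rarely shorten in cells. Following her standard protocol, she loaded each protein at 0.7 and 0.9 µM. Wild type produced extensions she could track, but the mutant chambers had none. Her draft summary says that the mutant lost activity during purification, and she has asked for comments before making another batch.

Empty axonemes do not establish that the protein is inactive. Like any seed, an axoneme supports measurable growth only within a concentration window. With too little tubulin nothing elongates, and with too much, tubulin assembles or aggregates in solution. The cellular behavior suggests that both loadings might lie above this mutant's window. Before purifying again, she should do the following.

1. Establish where wild type starts to grow on these axonemes, beginning with 0.5, 0.7 and 0.9 µM.

2. Dilute the pure mutant well past that lower limit, for example through 0.9, 0.5, 0.3, 0.2, 0.1 and 0.05 µM. This step matters most, because a mutant that is unusable under standard conditions can give full kinetics at around a third of the concentration.

3. If growth appears, measure plus-end rates at several workable concentrations and fit v = kC − b, where C is total tubulin. Compare rates directly wherever both proteins grow. If there is no such concentration, compare the slopes k. Twice the slope means twice the apparent on-rate. The apparent critical concentration, b/k, is too long an extrapolation to guide loading.

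4. Only if no dilution works, prepare 1:1 blends containing 0.25, 0.35 and 0.45 µM of each protein. Run them beside pure wild type at 0.5, 0.7 and 0.9 µM, and fit them the same way.

5. Accompany any blends with wild type alone at 0.45 µM, lowering the totals if it grows. An inert mutant would leave each blend acting like its wild-type half, so growing blends beside a bare control show that the mutant participates.

6. Repeat the informative conditions independently. Blending rests on little evidence, and one ratio cannot reveal pure-mutant kinetics, since effects need not scale linearly.

If everything fails, a smaller mutant fraction is reasonable but untested. Pelleting a warmed reaction to look for polymer or aggregates would also help her interpret the empty axonemes.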